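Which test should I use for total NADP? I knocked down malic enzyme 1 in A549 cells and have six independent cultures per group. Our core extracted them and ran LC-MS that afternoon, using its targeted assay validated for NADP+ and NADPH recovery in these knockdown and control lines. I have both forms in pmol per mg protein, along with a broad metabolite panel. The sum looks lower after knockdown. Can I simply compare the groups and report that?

Best answer: Yes, the ordinary comparison is right for these data.

The time to doubt an NADP result is when it comes from a generic extraction and an untargeted run. Both cofactors can decay or turn into each other during handling, and a knockdown can alter the extract enough that losses or ion suppression differ between groups. Even the sign can then be wrong, so you would check related metabolites and assay fresh cultures.

Your values came from an extraction and assay already validated for both forms in the very lines you are comparing. You therefore have no need to measure them again.

Add NADP+ and NADPH within each culture, keeping the units of pmol per mg protein. Take the natural logarithm of each total and compare the groups with Welch's t-test. Exponentiate the mean difference (knockdown minus control) and its 95% confidence limits to get the fold change and its interval. Plot all twelve totals, with each form shown alongside. If the interval lies below one, report that knockdown lowered the pool.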